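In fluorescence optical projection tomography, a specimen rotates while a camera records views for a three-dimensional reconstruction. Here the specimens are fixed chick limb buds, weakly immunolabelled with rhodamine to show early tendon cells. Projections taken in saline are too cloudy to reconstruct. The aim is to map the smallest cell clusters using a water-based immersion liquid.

Cut the iohexol in the immersion liquid and restore the refractive index with other solutes. Each projection sums emitted light, so anything that dims the dye weakens the reconstruction. Iohexol and related iodinated agents dim xanthenes such as rhodamine, and more iohexol dims more. RIMS, at 80-88% w/v, therefore sacrifices brightness for transparency. OPTIClear reaches index 1.47-1.48 using 32% iohexol, 25% thiodiethanol and 20% N-methylglucamine (w/v, pH 7-8). Some loss persists, and limb buds are an extrapolation, so compare a spare's surface signal before and after immersion at identical exposure.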